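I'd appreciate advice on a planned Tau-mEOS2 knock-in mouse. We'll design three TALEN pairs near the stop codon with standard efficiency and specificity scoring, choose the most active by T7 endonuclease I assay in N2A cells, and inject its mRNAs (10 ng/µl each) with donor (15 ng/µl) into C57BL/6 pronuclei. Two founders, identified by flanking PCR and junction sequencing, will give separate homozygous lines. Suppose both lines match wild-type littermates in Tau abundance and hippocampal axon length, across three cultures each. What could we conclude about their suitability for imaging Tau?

A TALEN pair cuts where its two arms bind at the right spacing and bring their FokI domains together. Repair from your donor then places mEOS2 in frame at the end of Mapt. The fusion is therefore made from the native promoter and remains subject to normal splicing, avoiding the overexpression that sends transfected Tau into the wrong compartments.

The T7 assay ranks cutting at the intended site and says nothing about cuts elsewhere, so off-target mutations are worth a thought. However, paired recognition spans roughly 30–40 bases, you have scored for specificity, and injected mRNA is short-lived. To mislead you, an unintended mutation would have to affect Tau or axon growth, survive breeding and mask an effect of the tag. For that to happen in both independently founded lines is very unlikely, so it should not alter your interpretation.

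You could conclude that tagging both alleles preserves Tau abundance and causes no detectable change in hippocampal axon growth, within the precision of three cultures per line. Abundance is the more informative result, since neurons can extend fairly normal axons even without Tau, and length alone cannot establish that the fusion retains every function.

Both lines would thus be reasonable tools for imaging Tau at physiological levels, and you could take either forward and keep the other to confirm key findings. Your existing blots should show whether the fusion runs intact, about 26 kDa above untagged Tau. The first imaging sessions will establish whether its distribution matches Tau staining in wild-type neurons and whether the signal is bright enough for the photoconversion experiments you have in mind.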